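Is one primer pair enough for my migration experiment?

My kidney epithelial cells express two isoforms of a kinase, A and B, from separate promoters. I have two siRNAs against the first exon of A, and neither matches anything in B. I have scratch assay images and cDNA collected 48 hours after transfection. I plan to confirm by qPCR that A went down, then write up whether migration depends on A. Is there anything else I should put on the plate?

Put B on the plate, for every siRNA. Despite having no matching sequence, a sibling isoform often rises with one siRNA and falls with another, reproducibly, even from a separate promoter. It usually moves less than the target, so expect a skewed ratio. Measuring A alone cannot tell you how skewed.

First, expand to four siRNAs per isoform if you can, and transfect them separately. Two can agree on a phenotype that others fail to reproduce, and their potency will vary. Include a non-targeting control, a pool against both isoforms, and an independent control transfection to show your noise.

Next, run qPCR for A, B and a shared region in every sample. Convert each to a level relative to control with 2^(−ΔΔCt), where ΔΔCt is the reference-normalized Ct of the sample minus that of the control. Report the target level T, the sibling level S, and T/S.

Do three independent transfections, and believe any shift in B that recurs and exceeds control variation. The shared region should come out near fT + (1 − f)S, where f is the target's baseline share of the gene's transcripts.

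Don't discard an siRNA just because B moves. Keep it if A falls both against control and relative to B. If they drop about equally, count it as whole-gene knockdown.

Finally, compare migration with T, S and T/S. Your case is strongest if the effect persists whether B rises or falls, and differs from that of knocking down B. Otherwise, B or off-target effects could explain it. A negative result with the pool doesn't exclude a role specific to A.

The cause of these shifts is unsettled, with compensation and indirect seed effects both possible. The evidence covers few genes, and some siRNAs leave siblings alone, so only your own pilot can give you direction and size.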